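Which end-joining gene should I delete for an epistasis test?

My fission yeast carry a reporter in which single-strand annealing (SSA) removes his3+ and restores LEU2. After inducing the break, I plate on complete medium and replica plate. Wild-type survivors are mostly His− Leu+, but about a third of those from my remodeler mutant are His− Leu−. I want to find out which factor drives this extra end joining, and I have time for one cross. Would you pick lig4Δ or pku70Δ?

Hold off on the cross until you have seen an end-joining junction. A colony can carry correctly rebuilt LEU2 and still fail on the leucine-free replica, so that entire third could be SSA. You would then be deleting a gene to suppress a pathway switch that never happened. Growth lag and silencing are possible explanations, but the cause is unknown and the evidence is limited, so check your own strain.

Pick 10–20 double negatives per strain from the complete plates. Amplify and sequence the junction beside parental and Leu+ controls. Intact LEU2 without the intervening DNA means SSA, and a failed PCR stays unresolved. If f is the fraction with the SSA product, SSA among survivors is (His− Leu+ + f × His− Leu−) / all colonies. Correct for uninduced background and give f a binomial interval.

If end-joining junctions turn up, lig4Δ is a sensible choice. If you find SSA instead, spend the time testing for a delay, with qPCR time courses of both the rebuilt junction and cutting.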